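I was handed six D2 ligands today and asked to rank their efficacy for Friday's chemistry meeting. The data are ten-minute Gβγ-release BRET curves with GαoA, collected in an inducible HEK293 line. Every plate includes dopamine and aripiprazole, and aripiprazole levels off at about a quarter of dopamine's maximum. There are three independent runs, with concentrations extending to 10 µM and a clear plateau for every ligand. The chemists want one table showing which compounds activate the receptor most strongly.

A hasty table ordered by EC50 would confuse potency with efficacy, since a tight binder can still activate poorly. I need the maxima, provided they can distinguish these ligands.

When would they fail? With abundant D2 receptors, GαoA coupling can be so efficient that even very weak agonists saturate the sensor and match dopamine. I would then expect full-height curves and need Gαi1 or arrestin data for the ranking. That behaviour varies between labs, so the thing to check is the weak agonist control on the actual plates. My aripiprazole reaches only a quarter of dopamine's response. Weak activation clearly does not saturate this system, and the ordinary comparison of plateaus will do.

I will subtract vehicle, normalise to dopamine on each plate and fit logistic curves with the tops free. Then I will average each ligand's maximum across the three runs and rank those means, giving confidence intervals and marking pairs I cannot separate. EC50 values get their own column. An intermediate plateau goes into Friday's table as partial agonism under these conditions, and I need no extra assay.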